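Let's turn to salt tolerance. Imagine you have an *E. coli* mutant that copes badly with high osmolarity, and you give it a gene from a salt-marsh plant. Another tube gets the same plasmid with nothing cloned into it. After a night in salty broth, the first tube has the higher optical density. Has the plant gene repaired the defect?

You can't tell yet, because the empty plasmid might be hurting your second tube. In strain GR536, pBAD30 promotes lysis by a resident prophage, and just breaking the cloning site helps. We don't know how widely that applies, so check. Add cells with no plasmid and cells with a disabled gene. Read their density every six minutes, plot it linearly, and look for an early dip that overnight regrowth would hide. Test those supernatants for plaques. Believe the rescue only when your gene beats healthy controls specifically in high salt.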